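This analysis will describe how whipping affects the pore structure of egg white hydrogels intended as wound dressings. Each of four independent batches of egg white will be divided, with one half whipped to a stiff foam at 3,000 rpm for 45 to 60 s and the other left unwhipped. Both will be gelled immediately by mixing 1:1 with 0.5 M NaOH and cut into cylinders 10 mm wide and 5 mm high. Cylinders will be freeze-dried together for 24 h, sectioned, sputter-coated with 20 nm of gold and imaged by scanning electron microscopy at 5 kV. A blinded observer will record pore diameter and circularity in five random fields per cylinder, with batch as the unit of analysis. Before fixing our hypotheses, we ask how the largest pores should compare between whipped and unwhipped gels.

Whipping folds air into egg white, and proteins unfold around the bubbles and stabilise them. Alkali then sets the protein within minutes, trapping many bubbles as rounded cavities, roughly tens to hundreds of micrometres across. Freeze-drying adds a second kind of pore, because growing ice crystals push protein aside and leave spaces when they sublime.

For ice to explain a difference in the largest pores, it would have to grow much larger in the whipped gels. Both halves have the same liquid composition and dimensions and are processed together, so their ice pores should be broadly similar. These are usually angular or elongated, whereas bubbles leave smooth, near-circular cavities that already exist in the wet gel. Ice will shape the finer texture in both groups, but is unlikely to account for large round voids confined to one.

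We therefore hypothesise that the largest pores will be clearly larger and rounder in whipped gels. A consistent difference across the four paired batches will be read as air trapped by whipping, with diameters reported as dry-state measurements.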